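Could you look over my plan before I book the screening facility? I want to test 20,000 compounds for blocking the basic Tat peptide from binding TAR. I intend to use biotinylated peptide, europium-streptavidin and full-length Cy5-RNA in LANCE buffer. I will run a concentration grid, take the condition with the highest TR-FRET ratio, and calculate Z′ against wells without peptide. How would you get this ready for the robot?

Change the reagents first. Streptavidin detection and full-length TAR each give strong signal without the binding bulge, and the biotin-peptide format responds poorly to competitor. You could get an excellent Z′ and still miss real inhibitors. Moving biotin onto the RNA won't remove the bulge-independent signal.

Order N-terminally FLAG-tagged peptide, europium anti-FLAG and the 31-nucleotide 5′-Cy5 hairpin with two stabilizing substitutions. Expect a 665/615 nm ratio only about five to ten times the no-peptide background.

Spend your first plate on specificity. An identically labeled binding-site mutant of either partner should bring the ratio well down, although bulge-deleted RNA leaves a remainder. Tenfold excess unlabeled wild-type peptide should remove roughly 70% of the signal, while unlabeled mutants should not compete. If a check fails, revise the detection or RNA and retest.

Next, cross-titrate the partners, expecting near saturation at 50 nM each. Titrate antibody separately, since signal peaks at 2.5 nM and then declines. Allow 30 minutes with compounds and another 30 with antibody.

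Plan to confirm hits by gel shift and in cells, with Tat-independent and viability controls. Book the robot once the checks pass and Z′ holds up against competitor-treated wells.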